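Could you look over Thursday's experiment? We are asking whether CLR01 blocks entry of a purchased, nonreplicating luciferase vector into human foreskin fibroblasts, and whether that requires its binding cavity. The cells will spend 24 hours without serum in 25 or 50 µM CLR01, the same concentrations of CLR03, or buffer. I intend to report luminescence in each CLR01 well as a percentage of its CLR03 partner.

Add 5 and 15 µM of both compounds, and make those your specificity test. Both of your present CLR03 doses are suspect. Under these conditions the analogue can reduce MTT viability above 16.7 µM, although fibroblasts tolerate 50 µM CLR01. Injured control cells make less luciferase, which shrinks your denominator and understates the block.

Before Thursday, titrate each compound at your seeding density for 24 hours without serum, including several points between 15 and 50 µM. Read MTT and count nuclei, accepting doses that preserve 90% of the buffer values. The evidence for the exact onset is slim, so let this pilot set your limits.

On the main plate, express 25 and 50 µM CLR01 relative to buffer, with viability wells alongside. Confirm that the remaining CLR03 wells match buffer in both light output and cell number. Avoid adding serum as a rescue, since 20% fetal calf serum abolishes CLR01's antiviral activity.

If entry falls only at doses that lack a tolerated CLR03 partner, report that the cavity's role remains untested.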